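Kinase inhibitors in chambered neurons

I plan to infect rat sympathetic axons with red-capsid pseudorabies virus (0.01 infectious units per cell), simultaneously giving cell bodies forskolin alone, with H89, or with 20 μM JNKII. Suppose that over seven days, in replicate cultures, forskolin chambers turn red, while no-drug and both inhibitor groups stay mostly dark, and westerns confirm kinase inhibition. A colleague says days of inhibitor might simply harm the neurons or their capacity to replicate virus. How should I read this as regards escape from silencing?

A red chamber requires a genome to escape silencing, replicate and spread, so I can see why my colleague asks. The westerns show that the kinases were inhibited, but they don't tell me which of those steps failed.

Could the neurons simply be dying? To keep chambers dark for a week, the damage would have to be extensive, and that should be obvious as shrunken cell bodies and fragmented axons during imaging. Established sympathetic cultures maintained in NGF are robust, and JNK inhibition tends to protect these particular neurons from apoptosis. Two chemically different compounds would also each have to cause severe harm. I think that is unlikely.

Could healthy-looking neurons be poor hosts? That is more credible, because neither compound is perfectly selective, and reduced yields compound over rounds of spread. Still, a neuron making capsid protein turns red even if it releases fewer infectious particles. If forskolin were still driving escape, a modest replication defect should leave red cells and slowly growing foci over seven days. Cultures resembling the silenced, no-drug group would require a much deeper block. Timing matters too: the inhibitors are present as the genomes arrive, when silencing is being decided, whereas cumulative damage would develop later and should let early escapees show themselves.

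I would read this as evidence that forskolin promotes escape from silencing through a route requiring PKA and JNK activity, with general harm the less likely explanation. To answer my colleague directly, I would check morphology and isolated red cells in the images, then give inhibitor-treated sister cultures a productive infection at the end of the week, expecting them to turn red. The conclusion carries the usual limits of inhibitor selectivity, and it concerns escape as silencing is being established, rather than reactivation of an already latent genome.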